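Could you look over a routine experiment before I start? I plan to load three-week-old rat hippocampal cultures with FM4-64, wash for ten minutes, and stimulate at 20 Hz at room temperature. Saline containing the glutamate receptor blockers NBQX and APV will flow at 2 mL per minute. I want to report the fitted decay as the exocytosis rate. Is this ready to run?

Most people would ask about recurrent network firing, but your blockers take care of that. My concern is that you are timing an event by the disappearance of a label. Whenever a label outlasts the state it marks, that state seems to persist too long. In PET tracking of injected cells, radioactive metal from dead cells keeps circulating and inflates their apparent survival in blood, unless a binding drug clears it.

Your equivalent is dye that remains after its vesicle has fused. If only half leaves per fusion, you would report about half the true rate.

FM4-64 must escape before the membrane is retrieved, and perfusion cannot guarantee that, since it removes only dissolved dye. Not every lab finds this bias, so check your cultures. Add about 1 mM Advasep-7 or Captisol, both β-cyclodextrin scavengers, to the wash, baseline and entire train. Compare FM4-64 with and without it, then try FM2-10 with it. That dye dissociates about thirty times faster, so interpret your rates only if it gives no further acceleration.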